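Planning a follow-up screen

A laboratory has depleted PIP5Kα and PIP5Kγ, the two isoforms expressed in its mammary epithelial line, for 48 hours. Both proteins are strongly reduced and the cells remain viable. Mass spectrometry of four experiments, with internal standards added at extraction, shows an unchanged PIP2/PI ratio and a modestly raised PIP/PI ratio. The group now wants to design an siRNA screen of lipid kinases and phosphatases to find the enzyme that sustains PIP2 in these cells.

Most people would begin by listing candidate enzymes. However, the screen assumes that PIP2 is sustained, which these ratios cannot establish. Combined PIP5Kα/γ knockdown can lower PI itself in viable cells, and the ratios follow this rule:

Fold change in PIP2/PI = fold change in PIP2 per cell / fold change in PI per cell.

If both lipids fall by 20%, the ratio is 0.8/0.8, or 1. Unchanged PIP meanwhile reads as 1/0.8, or 1.25. The pattern resembles compensation, however tight the replicates. Internal standards cannot prevent this, because they correct only for recovery. Evidence for the PI decrease is limited to one line, and its size and cause are unknown, so test your own cells before ordering a library.

1. Divide PI by its internal standard alone. Compare identically seeded knockdown and control cultures within each experiment, using counts or protein to help separate fewer cells from less PI per cell.

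2. Calculate a confidence interval for that change. If it excludes any shift that would alter your conclusion, keep the ratios for their precision. Otherwise, report each lipid against its standard and an independent measure of input.

3. Estimate the coefficient of variation (CV) of those values from controls. Protein, loading controls and other phospholipids may all be too noisy. Detecting a fractional change d with 80% power takes about 16 × (CV/d)² replicates per group. A CV of 25% and a 20% loss would require 25. If your data cannot resolve the loss, report PIP2 abundance as undetermined.

4. If PI shifts or the answer remains unclear, apply a pan-PIP5K inhibitor for about 30 minutes. Titrate in cells, expecting micromolar doses, stay clear of the solubility limit and recheck PI. Confirm with a second compound, remembering that related compounds can share off-target effects.

5. Pursue compensation only once PIP2 is shown to be maintained after knockdown. Blot the remaining PIP5K first, and then design the screen.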